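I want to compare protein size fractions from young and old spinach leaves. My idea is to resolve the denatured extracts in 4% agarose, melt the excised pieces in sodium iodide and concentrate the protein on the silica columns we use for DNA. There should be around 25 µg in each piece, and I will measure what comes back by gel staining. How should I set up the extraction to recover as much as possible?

I should start with reductant in the melting buffer and test its value on spare extract. With *E. coli* protein, leaving it out gives poor yields even though little runs through the column, probably because bound protein stays on the silica. Spinach may behave differently, but I cannot judge success from a clean flow-through alone.

For a 50 µL piece, I need 500 µL of 7.5 M NaI and 200 µL of 3.75 M NaCl, with 1% β-mercaptoethanol included before heating. I will load the melt, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris-HCl, pH 8.0. Wetter rinses can lose protein, and Tris alone releases it poorly after ethanol.

A matched piece will get no reductant, and another will get it only in the eluent, since I cannot take late addition to be equivalent. I will compare all fractions with the input, watching the small proteins, which reductant only partly rescues in bacterial extracts. Then I will use whichever version gives the strongest eluate for both leaf ages.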